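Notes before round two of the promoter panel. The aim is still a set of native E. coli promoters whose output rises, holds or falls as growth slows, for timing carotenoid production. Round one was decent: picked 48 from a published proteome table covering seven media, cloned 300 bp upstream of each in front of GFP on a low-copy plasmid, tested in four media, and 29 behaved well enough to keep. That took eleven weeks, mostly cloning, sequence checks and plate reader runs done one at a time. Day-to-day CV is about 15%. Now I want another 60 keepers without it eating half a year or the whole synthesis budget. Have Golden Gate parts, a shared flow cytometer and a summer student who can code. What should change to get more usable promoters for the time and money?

The main change is to pool the cloning and screening. At 29 keepers from 48, I need about 100 candidates, or 120 if the best are already used.

1. Have the student rank candidates from several proteome datasets, since one table's growth slopes can be wrong even in sign. Fit log abundance against growth rate within each wild-type, steady-state dataset spanning at least twofold in rate, then average each gene's slopes, weighted by 1/SE² (SE is the standard error). Favour consistent responses, operon leaders and whichever response classes I'm short of, and check why the 19 failed.
2. Amplify the promoters from genomic DNA with Golden Gate tails, checking for internal enzyme sites. Price an oligo pool too, as it may beat 240 primers.
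3. Assemble in one pot, including the 29 keepers as standards, and collect at least 50 colonies per construct.
4. Grow the pool in four media, in duplicate, sort into four to six GFP bins and sequence the promoters.
5. Recover or rebuild the winners and validate them together in the production strain.

If the cytometer can't sort and I can't book a sorter, I'll clone in 96-well format and read plates by cytometry. At this scale that may be just as quick, since it leaves me with individual clones.

Either way, every run gets a constitutive reference and a promoterless control, which should reduce the 15% CV. Stable GFP accumulates as growth slows, so I'll classify responses against that reference. First job: pilot the workflow on the existing 29.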